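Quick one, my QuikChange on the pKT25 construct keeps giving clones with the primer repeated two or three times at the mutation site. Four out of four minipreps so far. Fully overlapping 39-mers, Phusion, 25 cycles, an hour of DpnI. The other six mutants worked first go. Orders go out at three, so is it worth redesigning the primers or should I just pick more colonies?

Redesign them today. Fully overlapping primers can anneal to each other and the product ends, creating tandem copies, and four out of four suggests this pair is prone to it.

Make a staggered pair sharing 12 to 15 bases at their 5' ends, with the mutation in that overlap. Give each another 20 or so template-matching bases at its 3' end, with a Tm around 60 to 65°C for that stretch. Standard desalted oligos are fine. If you have kinase and ligase handy, back-to-back primers followed by phosphorylation and ligation also work well, especially if the site is repetitive.

Use about 5 ng of template in 50 µl, 18 to 20 cycles and 30 seconds per kb, adding 3% DMSO if the region is GC-rich. Keep the DpnI step as it is.

While you wait, screen a dozen existing colonies by PCR if you have flanking primers giving a product under about 500 bp. An extra 39 bp shows on a 2.5% gel beside the parent, so sequence only the normal-sized ones. I wouldn't miniprep any more blind.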